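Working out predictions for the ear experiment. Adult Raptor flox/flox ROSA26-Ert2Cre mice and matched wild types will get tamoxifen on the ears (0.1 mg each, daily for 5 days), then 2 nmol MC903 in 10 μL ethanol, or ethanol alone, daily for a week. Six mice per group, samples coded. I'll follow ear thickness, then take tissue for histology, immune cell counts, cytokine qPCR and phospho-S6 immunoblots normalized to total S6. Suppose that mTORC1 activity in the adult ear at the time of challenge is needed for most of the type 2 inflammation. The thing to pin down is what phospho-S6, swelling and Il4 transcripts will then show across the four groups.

Your prediction depends on Raptor being functional until tamoxifen and depleted during the challenge. One possible problem is that leaky CreERT2 or the loxP insertions lower mTORC1 beforehand. To matter, that would have to affect enough cells to alter the skin or immune system before induction. Floxed alleles generally behave normally, and ligand-independent recombination with this driver is usually low, whereas widespread early Raptor loss would give obviously unhealthy mice. I wouldn't expect it to change the result.

Incomplete deletion is more likely to affect the size of the effect. Five days of tamoxifen gives time for recombination and for Raptor to decline, but some resident and recruited cells will escape. Other kinases can also phosphorylate S6 at Ser235/236, so Ser240/244 is the cleaner readout. Expect some residual signal.

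On your supposition, wild types given MC903 should have the highest phospho-S6 to total S6 ratio, progressive swelling that is clearest late in the week, and strongly induced Il4. Wild types given ethanol should have basal phospho-S6, thin ears and barely detectable Il4. Deleted mice given ethanol should have reduced phospho-S6, with thickness and Il4 near baseline. Deleted mice given MC903 should keep low phospho-S6 and lose most of the swelling and Il4 induction, with less epidermal thickening and infiltration, though they will probably remain somewhat above their ethanol controls. The key result is a much smaller MC903-minus-ethanol difference in the deleted mice than in wild types.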